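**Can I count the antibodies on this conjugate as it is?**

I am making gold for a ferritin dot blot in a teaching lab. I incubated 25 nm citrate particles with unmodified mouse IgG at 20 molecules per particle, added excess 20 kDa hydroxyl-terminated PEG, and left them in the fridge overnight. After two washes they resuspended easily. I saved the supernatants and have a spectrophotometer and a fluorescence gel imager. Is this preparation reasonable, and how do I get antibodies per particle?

**Best answer:** Yes, go ahead with it. The recipe to worry about is adsorption followed by a night in excess PEG-thiol. There, washed gold may have no detectable antibody, even if the protein was added first with surface to spare, and attachment through a sulfur-terminated PEG linker keeps roughly half. Thiol competing for gold is the probable cause, though results differ between labs and anyone using that recipe should check it.

Your PEG ends in hydroxyl groups, so that competition is absent and you have no reason to add a linker. Measure the loading in the ordinary way:

1. Read the washed suspension at 450 nm. Particle molarity is absorbance divided by the product of path length and about 1.1 × 10⁹ M⁻¹ cm⁻¹. Correct for any dilution.
2. Pellet a known amount. A convenient sample is 10¹² particles, or 1.66 pmol, which would hold about 5 µg of IgG if your entire input had bound.
3. Add DTT and SDS, heat at 95 °C for 15 minutes, and centrifuge to remove the gold.
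4. Run a known fraction of the extract on SDS-PAGE beside a dilution series of the same IgG, reduced identically. Unmodified standards suffice because your PEG is not attached to the protein.
5. Apply a fluorescent stain and convert heavy-chain intensity to whole-IgG mass using those standards. Stay within the linear range, and correct for the fraction loaded.
6. Divide that mass in grams by 150,000 g/mol, and then by the moles of particles extracted. If the lane is blank, quote only the limit given by the lowest standard you can see.
7. Assay your saved supernatants to see whether bound and unbound protein roughly account for the input.

Before class, spot ferritin and an unrelated protein on a membrane, and compare your conjugate with antibody-free gold to confirm specific binding.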